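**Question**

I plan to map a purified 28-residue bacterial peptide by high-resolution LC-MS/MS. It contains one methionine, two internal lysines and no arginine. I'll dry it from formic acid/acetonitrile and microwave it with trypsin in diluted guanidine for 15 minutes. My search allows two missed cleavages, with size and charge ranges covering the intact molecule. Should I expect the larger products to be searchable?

**Best answer**

Pairing a quick reaction with a fixed cap on candidates can hide real products, provided that some can exceed the cap. In whole bacterial extracts digested this way, many peptides retain three or more uncut sites, so a limit of two finds fewer than half as many as five does.

Your molecule has only two tryptic sites altogether. Even if trypsin never touches it, it carries just two missed cleavages, and your other ranges already accommodate it.

So yes, every partial tryptic product is within the cleavage limit. Raising it would generate exactly the same candidates from your sequence. Leave it at two and map the products as usual.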